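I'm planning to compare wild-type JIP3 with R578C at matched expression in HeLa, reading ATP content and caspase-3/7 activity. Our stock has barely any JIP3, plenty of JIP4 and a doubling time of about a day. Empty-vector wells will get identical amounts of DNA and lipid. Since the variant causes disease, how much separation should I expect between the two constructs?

Most people would ask about lipid toxicity, but your vector wells account for that. I'm more interested in the fact that the missing protein has a working counterpart in these cells. Where one family member already supplies an activity, introducing a second may raise it to a damaging level, with no mutation required.

You will be adding JIP3 on top of JIP4, so expect both constructs to cause apoptosis, with little or no separation. It would be easy to read that as evidence that R578C has no toxicity of its own. The summed activity is probably to blame, though that hasn't been established and the supporting work is slim.

To see the gain of function that JIP4 hides, run vector, wild type and R578C both with and without JIP4 knockdown. Plate at about 70% confluence and give 7.5 nM control or JIP4 siRNA with RNAiMAX the next day. After 24 hours, transfect 1 µg/mL plasmid overnight, then let the cells recover for 24 hours. Verify depletion by blot and normalise to the vector wells for each siRNA. In the depleted cells, expect only R578C to stay toxic.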